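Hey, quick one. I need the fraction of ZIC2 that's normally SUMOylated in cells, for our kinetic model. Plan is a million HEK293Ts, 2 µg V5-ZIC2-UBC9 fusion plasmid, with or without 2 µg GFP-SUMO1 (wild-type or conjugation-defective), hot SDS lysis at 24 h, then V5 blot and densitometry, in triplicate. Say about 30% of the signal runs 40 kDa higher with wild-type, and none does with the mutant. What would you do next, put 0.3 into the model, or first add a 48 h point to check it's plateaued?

Let's draw the molecule we are actually measuring. It is ZIC2 with UBC9, the SUMO-conjugating enzyme, permanently attached. Normally ZIC2 has to meet a charged UBC9, perhaps with help from an E3 ligase, while SUMO proteases keep removing the modification. Tethering the enzyme gives it a very high local concentration and bypasses that recruitment step. We then add excess GFP-SUMO1, pushing the balance further towards conjugation.

How much could that matter? For 0.3 to be usable, both interventions would have to make little difference, yet the purpose of the fusion is to boost modification that is otherwise hard to see. Most transcription factors are only a few percent SUMOylated or less at steady state. We can't assign ZIC2 a value from that, but a tenfold or greater overestimate is plausible, and we have no correction factor.

Our controls don't reveal this. The 40 kDa shift and its absence with defective SUMO support covalent attachment of GFP-SUMO1, and hot SDS preserves the conjugate. Even the lane without added SUMO still contains tethered UBC9. A matching value at 48 hours would only tell us that the engineered system had levelled off.

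So we should neither enter 0.3 nor spend the next experiment on 48 hours. What we have shown is that the fusion can be SUMOylated under forcing conditions. Next we should measure endogenous ZIC2, or unfused tagged ZIC2 near its native level, in the cell type being modelled, with no added SUMO or UBC9. We would lyse in hot SDS with N-ethylmaleimide and quantify shifted over total ZIC2 in the linear range, looking for a shift of roughly 15–20 kDa. Denaturing immunoprecipitation with SUMO1 and SUMO2/3 blots, plus loss of the band after SUMO E1 inhibition, would confirm its identity. Meanwhile, we leave the fraction free in the model and explore perhaps 0.1–10%.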